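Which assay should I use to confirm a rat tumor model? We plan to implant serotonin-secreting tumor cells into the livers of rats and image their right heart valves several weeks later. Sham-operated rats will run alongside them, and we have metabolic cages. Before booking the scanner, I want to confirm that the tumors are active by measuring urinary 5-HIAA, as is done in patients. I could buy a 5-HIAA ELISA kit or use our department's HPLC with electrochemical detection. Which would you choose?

Choose the HPLC, because it lets you measure serotonin itself alongside 5-HIAA. In mice with liver implants of melanoma cells engineered to secrete serotonin, urinary 5-HIAA can stay near control levels while urinary serotonin rises and the right heart valves enlarge. Nobody knows why. Your rats may behave differently, but a 5-HIAA kit alone puts you at risk of rejecting a working model.

Results also differ between labs, so test both markers in a pilot.

1. Use about seven tumor-bearing rats and seven concurrent shams. If you can, add rats with nonsecreting tumors of matched burden, since a rise over shams could partly reflect tumor burden.
2. Collect 24-hour urine in individual metabolic cages and store it at −20 °C.
3. Thaw it, centrifuge at 2,000 × g for 10 minutes at 4 °C, and acidify to pH 2–3.
4. Assay serotonin and 5-HIAA in triplicate on a C18 column with 50–5,000 nmol/L standards. Measure creatinine in the same collections.
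5. Run spiked urine to confirm that serotonin is quantifiable, as it can lie near the detection limit.
6. Calculate log(serotonin/creatinine) for each rat and compare the groups. Do likewise for 5-HIAA.

If the nonsecreting tumors raise serotonin too, treat the signal as nonspecific and verify the peak by LC-MS/MS. Should you need to show that the right heart is selectively exposed, compare right ventricular and peripheral blood serotonin in extra rats that won't be imaged.

Then let the pilot choose your readout. Keep 5-HIAA if it rises clearly and reproducibly. If only serotonin separates the groups, make it your main marker and report both. If neither does, measure serotonin in culture supernatant and right ventricular blood before giving up on the model.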